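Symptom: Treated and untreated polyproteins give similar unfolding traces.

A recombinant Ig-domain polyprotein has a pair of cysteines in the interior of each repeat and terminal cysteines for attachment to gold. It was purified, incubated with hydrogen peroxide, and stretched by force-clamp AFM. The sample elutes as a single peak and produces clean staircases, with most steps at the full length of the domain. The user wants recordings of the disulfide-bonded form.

Likely cause: The fold probably shields the pair from peroxide, so extra days will help little.

Remedy: Supply a copper catalyst. Remove chelators and reducing agents, then treat overnight with 0.3% peroxide containing 1 mM CuCl₂. If conversion at 4 °C is poor, try room temperature. Recover the attachment thiols with 20 mM TCEP for 30–60 minutes on ice, which well-buried disulfides withstand, and finish with size exclusion.

Verification: Shortened steps should now predominate. Few constructs have been treated this way, and the mixture can damage proteins, so also examine intact mass and aggregation.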